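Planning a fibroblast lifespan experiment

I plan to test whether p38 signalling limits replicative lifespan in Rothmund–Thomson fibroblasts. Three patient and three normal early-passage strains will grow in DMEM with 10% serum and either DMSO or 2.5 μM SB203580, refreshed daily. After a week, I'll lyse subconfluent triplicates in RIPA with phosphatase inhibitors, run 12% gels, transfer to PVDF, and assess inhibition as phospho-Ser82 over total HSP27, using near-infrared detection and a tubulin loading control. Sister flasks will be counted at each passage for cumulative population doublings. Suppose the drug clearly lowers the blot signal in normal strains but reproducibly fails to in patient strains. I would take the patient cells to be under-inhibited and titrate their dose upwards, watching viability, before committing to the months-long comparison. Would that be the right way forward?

The blot measures phosphorylation of HSP27 at Ser82, which is two steps removed from the drug's target. SB203580 inhibits p38α and p38β, these activate MK2, and MK2 phosphorylates HSP27. An unchanged band indicates under-inhibition only if that band depends on p38 in the patient cells.

Several technical explanations are weak. Normalising to total HSP27 accounts for differences in abundance, phosphatase inhibitors protect the modification, and near-infrared detection offers a wide linear range. Daily replacement and a clear response in normal strains argue against inactive drug. Greater efflux or stronger pathway drive in patient cells remains possible, but the blot would not establish either.

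The difficulty is that other kinases, notably protein kinase D, also phosphorylate Ser82. Patient cells with chronic stress or altered signalling could maintain the site through such a route while p38 is fully inhibited. Alternatively, their unstimulated p38 activity could be so low that the band is mostly background, leaving little for the drug to remove. Both cases would give a reproducible failure to respond, and success in normal strains cannot show which kinase supplies the patient signal.

Raising the dose could then mislead. At higher concentrations, SB203580 increasingly affects other kinases, including casein kinase 1 and components of Raf and Akt signalling. These effects can change proliferation without killing cells, so viability offers little protection. The lifespan comparison would also confound genotype with dose, even if the band eventually fell.

Escalating on this evidence carries a considerable risk of misleading, and that judgement is fairly secure even though the source of the signal is unknown. One check should come first: briefly challenge patient and normal cells with anisomycin, with and without 2.5 μM drug, and blot for MK2 phosphorylation at Thr334, a direct p38 site. If induction is blocked similarly in both groups, keep the common dose for the lifespan experiment. Titrate upwards only if it persists in patient cells, using MK2 as the guide.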